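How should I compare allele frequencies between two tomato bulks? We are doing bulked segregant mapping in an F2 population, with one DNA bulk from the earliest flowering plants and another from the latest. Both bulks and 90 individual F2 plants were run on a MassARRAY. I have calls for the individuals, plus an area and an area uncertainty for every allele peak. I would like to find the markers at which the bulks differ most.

Most people would take B/(A + B) from the raw areas and adjust it using the heterozygotes. That leaves two problems in bulks, as in any DNA pool.

First, absent alleles often pick up a little area, which smears homozygotes inward. Subtracting the reported uncertainty can remove much of the smear with little effect on heterozygotes. For every plant and bulk, use x = area_A − uncertainty_A and y = area_B − uncertainty_B. Drop assays where x + y is under about 3, zero any remaining negatives, and calculate p = atan2(y, x)/(π/2) in radians.

Second, homozygotes may still lie far from 0 and 1. This shrinks the difference between your bulks, and a heterozygote adjustment cannot restore it. At each marker, average p within your AA, AB and BB plants, assign those means frequencies of 0, 0.5 and 1, and interpolate each bulk linearly, clamping at the ends. Compare those frequencies.

Subtraction has not been shown to improve mapping accuracy, so plot intensity, sqrt(x² + y²), against p both ways and see whether your homozygotes tighten.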